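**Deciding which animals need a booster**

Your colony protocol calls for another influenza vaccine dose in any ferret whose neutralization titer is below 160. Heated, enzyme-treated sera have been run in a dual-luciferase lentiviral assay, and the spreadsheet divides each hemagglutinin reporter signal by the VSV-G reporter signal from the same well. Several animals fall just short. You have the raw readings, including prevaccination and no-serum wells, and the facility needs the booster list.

Plot VSV-G alone against dilution before listing anyone. Ferret serum can suppress it despite pretreatment, and losing half the standard doubles apparent target infectivity, lowering titers.

If it is flat, keep your results. If it sags in concentrated serum, drop the ratio. Divide background-corrected target readings by their background-corrected no-serum mean, confirm that prevaccination sera spare the target, and refit before applying the cutoff.

For future runs, try a standard bearing the RD114-derived envelope RdPro. Evidence is limited, so verify that it stays level across dilutions of your own sera.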